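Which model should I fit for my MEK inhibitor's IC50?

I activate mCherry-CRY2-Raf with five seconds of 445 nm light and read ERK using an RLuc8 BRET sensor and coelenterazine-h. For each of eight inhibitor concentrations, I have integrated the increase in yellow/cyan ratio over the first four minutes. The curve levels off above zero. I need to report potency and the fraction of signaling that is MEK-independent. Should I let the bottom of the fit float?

Before fitting that plateau, find out whether your lamp creates it. Seconds of illumination near 440 nm can reduce RLuc8/coelenterazine-h emission, with recovery taking up to about two minutes. Fractional losses c in cyan and y in yellow multiply your ratio by (1 − y)/(1 − c). Losing a tenth of cyan alone would add about 11%. A MEK inhibitor would not remove this, so it would look like resistant signaling.

The main fix is to repeat the series with a different pulse.

1. Switch to one 100 ms pulse at 490 nm, through a band that rejects light around 440 nm. Try about 55 µW/cm² initially.
2. Pick fields using mCherry, so CRY2 stays off until you are ready.
3. Without inhibitor, find the lowest dose, meaning irradiance times duration, that reliably moves mCherry to the membrane. Use it at every concentration.
4. Apply that pulse to cells with sensor and substrate but no CRY2. Their ratio should hold steady. Try your old pulse on them too, since unlit wells cannot tell you what it did.
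5. Plot cyan and yellow individually. A sudden, recovering cyan drop is a warning, but true energy transfer also reduces cyan, so let step 4 decide.
6. Integrate the new responses and fit A = bottom + (top − bottom)/(1 + (I/IC50)^h), where I is concentration and h is the Hill slope. Let the bottom float if your concentrations define the plateau. Then bottom/top estimates the fraction this inhibitor leaves unblocked.

To salvage the existing data, measure recovery after the old pulse in the control and discard that interval at every concentration. Your IC50 will then describe only the later response.

The evidence for 490 nm is limited to HeLa cells and does not establish an optimum, so trust your own recruitment and control measurements when settling the dose.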